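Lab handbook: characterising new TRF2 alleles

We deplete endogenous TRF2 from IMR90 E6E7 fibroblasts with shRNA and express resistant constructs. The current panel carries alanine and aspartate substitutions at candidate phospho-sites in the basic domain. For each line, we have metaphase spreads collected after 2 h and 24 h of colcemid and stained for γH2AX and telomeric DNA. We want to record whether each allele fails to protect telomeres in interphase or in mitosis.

Score interphase nuclei for every allele before classifying it. Metaphase γH2AX-positive telomeres (TIFs) at 2 h represent inherited damage only if mitotic deprotection keeps its usual lag of about four hours. A single TRF2 substitution can apparently shorten that lag.

1. Grow control, knockdown plus vector, wild-type rescue and mutant rescue lines together. The control shows the normal arrest response, which overexpressed wild-type TRF2 suppresses even at 24 h.

2. Fix untreated cells alongside spreads collected after 2 h and 24 h of 100 ng/mL colcemid. Only the untreated nuclei measure interphase damage directly.

3. Score 45 nuclei, 15 metaphases at 2 h and 30 at 24 h per line. Use three biological replicates to capture variation between cultures.

4. Confirm that knockdown raises interphase TIFs and wild-type rescue suppresses them. Otherwise, normal counts in a mutant are uninformative.

5. Within each assay and replicate, calculate excess = mean mutant TIFs − mean wild-type rescue TIFs. Never subtract nuclear counts from spread counts, because detection and sister-telomere resolution differ.

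6. Read the three excesses together. An interphase excess means the 2 h foci may be at least partly inherited. A 2 h excess with normal nuclei indicates accelerated mitotic deprotection, and the usual 24 h minus 2 h subtraction could assign that entire excess to the wrong phase. An excess only at 24 h means prolonged arrest is still required, so subtraction remains reasonable.

7. Compare alanine with aspartate at each site. Opposite effects support regulation by phosphorylation, while matching defects may only mean that neither change is tolerated.

8. Record the classification for these cells only. Evidence for acceleration is limited to fixed samples of ectopic mutants, notably at Ser62, and unstaged nuclei could hide a brief late-G2 defect. If that distinction matters, score G2 cells and add shorter arrests.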